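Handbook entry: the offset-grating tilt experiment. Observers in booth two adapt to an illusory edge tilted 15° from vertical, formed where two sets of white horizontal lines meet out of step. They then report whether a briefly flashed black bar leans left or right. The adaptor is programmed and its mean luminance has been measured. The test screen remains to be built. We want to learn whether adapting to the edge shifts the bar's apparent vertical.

1. Draw the bar over unbroken horizontal lines with the inducers' width, spacing, luminance, field and aperture, midway between their positions. Aftereffects depend partly on background similarity, and removing the offsets removes the illusory edge.
2. Also test on gray and on short vertical lines at equal mean luminance. Treat these only as comparisons, because mismatch can hide transfer almost entirely.
3. Subtract each background's unadapted apparent vertical from its adapted value, since lines can bias judgments.
4. Compare these shifts within observers. Evidence for the matching benefit is limited, so measure its size here.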